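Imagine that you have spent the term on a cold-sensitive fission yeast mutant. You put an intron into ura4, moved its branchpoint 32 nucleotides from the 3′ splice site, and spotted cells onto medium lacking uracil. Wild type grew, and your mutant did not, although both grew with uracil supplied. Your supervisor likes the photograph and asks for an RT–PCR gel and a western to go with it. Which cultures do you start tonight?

Notice that long spacing. Even wild type may barely splice this intron, because a colony needs far less product than a visible band does. Use only that reporter, and your strains could look equally bad.

So start a series, with spacings of perhaps 12, 16, 21 and 32, and put both strains through every assay. Keep the weak reporter for your photograph. For the gel and western, pick a middle one where wild type gives a solid band and the mutant clearly less. Both strains may grow with it, and that is fine.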